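Normalisation is meant to make RNA sequencing samples comparable, by dividing each sample's counts by one factor reflecting total reads. Many genes don't rise in proportion to that total, so they retain trends that can masquerade as co-regulation.

Sucrose preference measures reward in mice as sucrose drunk divided by total intake. An unfamiliar injection, probably through stress, can increase water drinking, lowering preference while sucrose intake barely moves. Both ratios shift without the biology they supposedly report.

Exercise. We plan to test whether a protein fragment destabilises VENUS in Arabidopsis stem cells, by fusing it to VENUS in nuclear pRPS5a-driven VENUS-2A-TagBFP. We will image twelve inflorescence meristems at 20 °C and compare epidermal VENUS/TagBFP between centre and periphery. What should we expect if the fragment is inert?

Solution. One signal is being judged against another, which misleads whenever their proportion varies for unrelated reasons. TagBFP corresponds to total reads or total intake, and position to sequencing depth or injection. Analogy can't supply the direction, but it is known here: expect a central dip, easily mistaken for destabilisation.

This reporter reads lower at the centre even without a degron, for unknown reasons, so it can also exaggerate stem-cell hormone signalling. Image a fragment-free line identically and map its baseline. Calculate centre/periphery for each plant, divide the fusion mean by the control mean, and bootstrap plants from both lines. Infer extra central degradation only if that quotient is convincingly below one.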